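Amplifying and cloning a plant's transcripts is meant to reveal which sequence a gene expresses. Yet duplicated first exons can yield transcripts that amplify unequally, probably because their untranslated leaders differ. A minor form can then supply most clones in every replicate.

Short DNA reads are used to confirm duplications found with long reads. Many real duplications go unconfirmed despite having recognisable junctions, because few error-free reads span them, probably owing to poor sequencing there. Both methods report abundance filtered through ease of recovery.

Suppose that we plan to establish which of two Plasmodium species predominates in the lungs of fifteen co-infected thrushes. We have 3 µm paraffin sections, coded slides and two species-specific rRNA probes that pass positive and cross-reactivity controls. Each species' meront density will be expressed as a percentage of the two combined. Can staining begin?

The denominator contains only what sequence-dependent detection recovers, so any uneven loss will favour the more visible member.

| Case | Selective step | What reads low |
|---|---|---|
| Plant | Amplification | Poorly copied transcript |
| Genome | Probably sequencing | Duplication junction |
| Thrush | Hybridization | Less completely labelled species |

The pattern is shared, though the mechanisms may differ. We could name the wrong predominant parasite, and cannot predict which probe would mislead us.

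**What to change:** Passing those controls does not stop species probes from missing meronts in co-infected tissue. For every specimen, place a section stained with a genus-wide probe between the species sections, and count matching areas. Report any shortfall as unassigned. For example, a genus density of 100 with species densities of 45 and 15 leaves 40% unassigned. Report the first species' apparent 75% as 45–85%, and withhold any claim of predominance.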